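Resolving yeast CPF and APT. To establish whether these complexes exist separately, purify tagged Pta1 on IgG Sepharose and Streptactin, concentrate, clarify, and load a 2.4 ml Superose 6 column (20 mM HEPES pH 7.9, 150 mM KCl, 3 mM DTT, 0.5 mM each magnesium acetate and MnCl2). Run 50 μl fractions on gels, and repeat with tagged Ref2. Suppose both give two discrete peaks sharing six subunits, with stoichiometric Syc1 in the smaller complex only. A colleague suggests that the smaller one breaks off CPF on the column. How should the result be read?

The gels tell me which proteins travel together, so I first ask what I would see if only CPF existed and it broke on the column. Dilution could loosen a module, and the six shared subunits alone would fit that idea. But a fragment can contain only what its parent contained. Syc1 is stoichiometric in the smaller complex and absent from CPF, so breaking CPF cannot supply it. I would also expect ongoing dissociation to smear material between the peaks, although their discreteness is the weaker argument.

Could a fragment pick up Syc1 after breaking off? That would require a matching supply of free Syc1, which two affinity steps should have washed away. Alternatively, a Syc1-containing form of CPF would have to survive both steps and then disintegrate completely, leaving its other subunits somewhere in the fractions. Nothing described suggests that. I might also wonder whether the tag disturbs assembly, but getting the same result with Pta1 and Ref2 makes that unlikely.

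I would read this as good evidence that CPF and APT are distinct complexes sharing a six-subunit core, with Syc1 specific to APT. Breakage of CPF on the column does not explain their compositions.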